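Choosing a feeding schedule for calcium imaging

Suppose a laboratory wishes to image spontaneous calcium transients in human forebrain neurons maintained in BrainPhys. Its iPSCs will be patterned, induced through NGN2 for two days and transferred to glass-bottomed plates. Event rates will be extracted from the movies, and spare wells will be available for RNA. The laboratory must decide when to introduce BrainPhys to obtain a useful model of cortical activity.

Picking the schedule with the liveliest movies would mistake activity for evidence of cortical identity. Neurobasal Plus/B27 Plus illustrates the danger. Given at replating, it turns patterned NGN2 neurons toward a posterior fate without silencing them, whereas introducing it a week later largely spares their forebrain character. Whether BrainPhys acts similarly is unsettled, so its timing should be chosen by gene expression.

Divide one patterned batch into three sets of sister wells. The first receives BrainPhys at replating, the second from day seven, and the third never. Whenever wells are not in BrainPhys, keep them in standard Neurobasal with retinoid-free B27. Fourteen days after replating, use qPCR to measure the posterior gene HOXA1 and the forebrain genes TBR1 and FOXG1, taking the third set as the reference.

Weak forebrain expression in all three sets means that patterning must be repaired first. Otherwise, a schedule is acceptable if it maintains TBR1 and FOXG1 without elevating HOXA1. Use either if both qualify, adopt the successful one if only one does, and keep BrainPhys out of this period if neither does.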